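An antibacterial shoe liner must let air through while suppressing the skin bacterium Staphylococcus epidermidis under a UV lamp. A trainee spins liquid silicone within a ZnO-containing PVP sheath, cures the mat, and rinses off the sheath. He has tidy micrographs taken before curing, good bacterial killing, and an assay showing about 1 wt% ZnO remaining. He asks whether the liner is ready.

**1. What do these results leave open?**

They leave airflow unknown. ZnO spun against uncured silicone can leave a practically airtight film, despite tidy initial fibers, little residual oxide and good killing.

**2. What should he check?**

He should measure airflow and look for fusion in washed liners, alongside several ZnO-free ones.

**3. What keeps the pores open?**

He should add ZnO last. That means spinning without it, curing for 24 hours at 100 °C, washing three times with ethanol, and then grafting ZnO from isopropanol under UV (365 nm, 5 mW/cm², two hours).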